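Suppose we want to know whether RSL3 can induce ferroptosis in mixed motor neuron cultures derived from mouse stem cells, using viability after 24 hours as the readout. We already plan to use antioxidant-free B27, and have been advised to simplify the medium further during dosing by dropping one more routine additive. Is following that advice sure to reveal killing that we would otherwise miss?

Start from the measurement: viability = (treated − blank) / (vehicle − blank).

This ratio approaches one both when cells are intrinsically resistant and when their medium protects them. Dividing by vehicle cannot cancel protection, because vehicle wells have no drug injury to prevent. The additive in question, β-mercaptoethanol (BME), provides such protection despite antioxidant-free B27. Separating the two possibilities therefore requires removing it.

So yes, omission works: cultures that withstand RSL3 with BME die without it. Findings vary among laboratories, however, so confirm it in yours.

Adding an equal volume of BME-free drug leaves half the original BME concentration. It follows that you must exchange all the medium and dilute the drug without BME. Since about 10 nM RSL3 then halves viability, use twofold steps from 2 µM to below 1 nM.

Run that series on one batch in both media, each with vehicle, cell-free blanks and RSL3 plus 1 µM ferrostatin-1. Keep your usual medium if the killing curves coincide. If BME lessens killing and ferrostatin-1 rescues the BME-free wells, treat without BME.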